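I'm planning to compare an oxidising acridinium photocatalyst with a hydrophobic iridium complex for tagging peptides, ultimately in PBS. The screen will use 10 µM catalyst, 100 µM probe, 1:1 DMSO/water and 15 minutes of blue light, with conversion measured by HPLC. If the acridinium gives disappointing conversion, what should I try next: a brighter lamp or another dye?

Your ranking will come from a single environment, and it isn't the one where the winner must work. Candidates differ in what they tolerate, so their order need not survive the move. Maize breeders face this when a line resists mould contamination at the screening temperature but loses its edge in the heat, probably because the kernel's defences weaken.

For you, the untested variable is solvent. Half DMSO suits the iridium complex, but might make you abandon a dye that works in water. There is a specific precedent: illuminated deazaflavin converts DMSO to dimethyl sulfone and degrades faster for it, so it should be assessed in buffer with only the DMSO from its stocks. Your dye is also a photo-oxidant, which justifies checking but doesn't establish the same behaviour.

Before buying anything, mix 980 µL PBS with 10 µL of 10 mM probe and 10 µL of 1 mM dye, both in DMSO. Run this 2% mixture beside the original for 1, 2, 5 and 15 minutes. Record absorption before and after, and look for sulfone near 3.1 ppm by ¹H NMR. Sulfone with faster bleaching in half DMSO would implicate the solvent. Keep or drop the dye on its performance in PBS.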